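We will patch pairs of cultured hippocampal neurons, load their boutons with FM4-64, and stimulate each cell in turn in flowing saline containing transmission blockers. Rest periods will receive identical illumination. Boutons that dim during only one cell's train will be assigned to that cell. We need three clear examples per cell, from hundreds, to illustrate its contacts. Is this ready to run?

Bleaching is the obvious objection, but the equally illuminated rests will account for it. Less obviously, the plan detects an event through loss of a label, and labels that linger make events seem rarer. FM4-64 can be retrieved with fused membrane despite perfusion. Reports vary, so a study of rates should keep Captisol flowing during trains and verify that fast-departing FM2-10 destains no faster.

Retention may well occur here too, but it can only weaken a bouton's response. It cannot make that bouton respond to the wrong neuron. Since the authors want a few unambiguous assignments, with no rates or totals, their answer is unaffected. I recommend running the destaining in ordinary saline, as written.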